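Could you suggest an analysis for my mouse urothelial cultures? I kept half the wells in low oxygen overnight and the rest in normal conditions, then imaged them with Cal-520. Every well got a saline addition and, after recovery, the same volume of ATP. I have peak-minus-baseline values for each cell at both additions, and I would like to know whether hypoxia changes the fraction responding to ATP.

Hypoxia might make cells react to the pipetting, and real saline responses would push a conventional threshold high enough to hide ATP responders. Guard against this by first fixing a ceiling, C, above pooled untreated saline noise but below unmistakable ATP signals.

Score ATP in each well against min(saline mean + 3 SD, C). Separately, report the fraction of saline responses exceeding C as mechanical sensitivity.

This rule comes from a single neuronal system, so confirm that your noise and signals separate, and that shifting C modestly preserves the answer.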